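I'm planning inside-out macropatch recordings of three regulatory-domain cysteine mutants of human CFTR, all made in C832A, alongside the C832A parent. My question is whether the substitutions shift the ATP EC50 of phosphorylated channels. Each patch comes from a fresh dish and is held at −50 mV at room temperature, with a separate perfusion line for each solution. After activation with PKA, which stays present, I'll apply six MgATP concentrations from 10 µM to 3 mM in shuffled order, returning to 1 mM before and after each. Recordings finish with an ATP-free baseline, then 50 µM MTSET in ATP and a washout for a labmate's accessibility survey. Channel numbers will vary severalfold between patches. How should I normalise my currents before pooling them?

Your macropatch current is the product of channel number, unitary current and open probability. At a fixed voltage, dividing by a reference from the same patch cancels the first two, so severalfold differences in channel number are harmless. CFTR can run down, but keeping PKA present, shuffling concentrations and bracketing each with 1 mM ATP should handle gradual drift.

The reference need not be saturating. If a mutant is less sensitive, 1 mM will sit lower on its curve, but dividing by that response changes only the vertical scale. The EC50 is preserved as long as you let the fitted maximum vary. Phosphorylation could slip at the lowest ATP concentrations, since PKA also needs ATP, but a lasting loss would show in the following bracket.

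MTSET might have threatened the comparison, because covalent modification of your introduced cysteines could change gating and survive washout. However, it comes after all the measurements you need, including the baseline. A fresh dish for each patch and separate lines leave little opportunity for it to reach the next recording. Your labmate's survey can stay, with those final segments playing no part in your normalisation.

The ATP-free current is a suitable zero once the channels have finished closing. Subtracting it removes leak along with any ATP-independent opening, which is appropriate when you want the EC50 of the ATP-dependent response. Normalising will conceal differences in absolute open probability, but you aren't asking about those.

Subtract that baseline from every steady current, then divide each test response by the mean of its two flanking 1 mM responses. Fit each patch with a Hill curve with a free maximum, and compare log EC50 values against the C832A parent, treating patches as replicates and pooling the normalised points for display. As one precaution, exclude measurements whose brackets differ by more than a preset limit, say 20%. I am confident this standard normalisation suits your design.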